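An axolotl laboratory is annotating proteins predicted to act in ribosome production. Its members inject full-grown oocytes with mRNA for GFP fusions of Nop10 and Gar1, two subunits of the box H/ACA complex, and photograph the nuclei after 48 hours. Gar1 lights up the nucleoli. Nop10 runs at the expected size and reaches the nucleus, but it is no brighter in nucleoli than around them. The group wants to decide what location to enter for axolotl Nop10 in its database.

Express the same Nop10 construct in embryos before entering any location. The following questions explain why and how.

Question 1. Why do the oocyte images not justify the label "nucleoplasmic"?

Answer. The nucleoli were complete before the mRNA arrived, so the images show only whether new Nop10 can join them. Nop10 belongs to a stable core that assembles early, and its places are probably held by native molecules that rarely leave. Gar1 shows that injection and imaging worked, but partners need not behave alike. In Xenopus oocytes, Gar1 and Nhp2 accumulate while Nop10 and dyskerin do not detectably do so. Extra mRNA is unlikely to free an occupied site, whereas dividing cells continually make new complexes.

Question 2. How should the follow-up be done?

Answer. Inject embryos at the one- or two-cell stage, including red-tagged fibrillarin as a marker and positive control. Borrow the customary Xenopus starting range of 100–500 pg and titrate to the lowest clearly visible dose. Image after gastrulation, once nucleoli have formed. Go by stage, because axolotls take several days to get there. Without washing the nuclei, measure nucleolar, nucleoplasmic and background intensity, and calculate (nucleolus − background)/(nucleoplasm − background). Measure oocytes alongside, isolating their nuclei under oil. Values near or below one indicate no enrichment.

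Question 3. What would each outcome allow the group to say?

Answer. Enrichment in embryos supports a nucleolar annotation and identifies a system for any later mapping, in which binding sites and disordered regions should be altered separately. If Nop10 fails in both systems while the control works, its location remains unresolved, and it is time to examine the tag or stain the native protein. Success is not assured. The slow-exchange explanation is untested, and accumulation in embryos is known for Xenopus dyskerin but not for Nop10, so the axolotl pilot must decide.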